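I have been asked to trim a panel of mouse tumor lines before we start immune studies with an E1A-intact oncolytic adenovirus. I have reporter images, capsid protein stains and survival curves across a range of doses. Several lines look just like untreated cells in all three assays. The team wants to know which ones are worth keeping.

None of these assays excludes an infection that stopped after early transcription. Apparently untouched cells may still make E1A, display more MHC I and CD80, and yield responsive tumors. I will therefore blot for E1A 24 and 48 hours after doses up to 1,000 PFU per cell, including permissive human cells and an immediately washed control. Newly made E1A earns a line its place. Only a blank at the top dose, with a working positive control, removes it. Precedent is sparse, so I will verify treatment benefit in immunocompetent animals.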